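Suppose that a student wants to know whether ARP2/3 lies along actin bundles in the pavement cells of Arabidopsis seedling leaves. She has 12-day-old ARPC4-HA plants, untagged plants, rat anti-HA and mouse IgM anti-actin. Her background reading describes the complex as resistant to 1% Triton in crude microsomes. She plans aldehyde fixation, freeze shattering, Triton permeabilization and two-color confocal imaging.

**1. What should she expect from her plan?**

She should expect to lose ARP2/3 in the detergent solutions unless she pre-fixes with the crosslinker MBS. Its resistance to Triton in microsomes is no assurance that it will survive staining. This advice comes from practical work with HA-tagged ARPC4, and the amount lost has not been established.

**2. How should she prepare the leaves?**

She should make PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) and dissolve MBS in dry DMSO, diluting it just before use. Both fixatives are used at room temperature and must be free of Tris, glycine and thiols.

- Pre-fix the shoots for 20 minutes in PEM with **400 µM MBS** and 0.05% Triton. This is the essential addition.
- Fix for one hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
- Give two 10-minute washes in PEM with 0.05% Triton.
- Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks.
- Shake gently for one hour in PBS (pH 7.4) with 0.1% Triton.
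- Give two five-minute washes in PBS with 0.05% Triton and 50 mM glycine, which also serves for antibodies and later washes.
- Apply anti-HA (3F10, 1:200) and anti-actin (JLA20, 1:400) overnight at 4°C.
- Give three 10-minute washes, then apply Alexa 488 anti-rat (1:200) and rhodamine anti-mouse IgM (1:400) overnight at 4°C.
- Wash twice in buffer and once in PBS, for 10 minutes each, and image within two days.

**3. Which cells can answer her question?**

She needs vacuolated pavement cells with stained actin, which shows that antibodies got in. Most labeled cells should have patchy, granular HA signal, often with bright puncta and nuclear labeling. She should image cracked tagged and untagged cells at identical settings, then map the signal above background against the bundles.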